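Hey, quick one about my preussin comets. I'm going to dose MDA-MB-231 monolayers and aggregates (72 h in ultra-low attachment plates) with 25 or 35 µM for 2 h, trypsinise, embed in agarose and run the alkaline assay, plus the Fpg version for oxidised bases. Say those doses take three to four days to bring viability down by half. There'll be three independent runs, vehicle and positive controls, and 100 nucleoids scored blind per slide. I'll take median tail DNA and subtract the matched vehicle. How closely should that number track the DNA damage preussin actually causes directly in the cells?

I picture a cell two hours into a dose that takes three or four days to halve viability. It may be stressed, but it is very probably intact and well short of apoptotic DNA fragmentation. To shift a median appreciably, dying cells would have to make up a substantial share of the nucleoids. A few heavily fragmented ones would barely move it, so I don't expect death to confound this.

Next the cell is rinsed, trypsinised and embedded, and it can repair breaks until lysis. A long, warm wait would erase some signal, especially if aggregates took longer to disperse. However, MDA-MB-231 aggregates are usually loose, so a few minutes of trypsin followed by cold handling should keep the loss modest. Background damage from handling or aggregate culture should largely subtract out with the matched vehicle.

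I'd expect your number to track the damage present at two hours reasonably closely, perhaps slightly low because of repair. I'd keep harvests quick and equally timed, and record dye exclusion and hedgehog comets at harvest. For oxidised bases, I'd subtract the buffer-only slide from the Fpg slide before subtracting vehicle. A clear increase would support real DNA damage from preussin, though not necessarily through its binding DNA itself.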